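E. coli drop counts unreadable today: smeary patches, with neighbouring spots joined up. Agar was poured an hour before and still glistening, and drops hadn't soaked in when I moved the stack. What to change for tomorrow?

Dry the plates before spotting, and don't move them until the drops have soaked in. Agar poured an hour earlier is too wet to absorb liquid quickly, so your drops spread and then ran together when you lifted the stack.

Pour tomorrow's plates today, with the agar cooled to about 50 °C to limit condensation, and leave them unbagged at room temperature overnight, inverted once set. If they still look wet in the morning, give them 20 to 30 minutes with the lids off in a laminar flow cabinet, or inverted and ajar in a clean 37 °C incubator. Stop before the surface wrinkles.

Test one plate with 10 µL of diluent. It should stay as a neat circle and disappear within about 10 to 15 minutes. If it lingers, dry the batch longer.

Lay the plates out singly on a level bench and place 10 µL drops about 2 cm apart. Pipette only to the first stop, since blowing out spatters cells. Once all the drops have vanished, invert and incubate, checking early the next morning for spots with about 3 to 30 colonies. If neighbours still join, use fewer drops per plate or go down to 5 µL.

Make fresh dilutions tomorrow, because the counts in today's tubes may change overnight.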